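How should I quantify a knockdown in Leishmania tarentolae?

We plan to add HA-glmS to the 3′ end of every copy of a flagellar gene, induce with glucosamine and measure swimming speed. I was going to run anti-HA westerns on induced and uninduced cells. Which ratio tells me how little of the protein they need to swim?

A quick induced/uninduced ratio could pass off nearly normal protein as severe depletion. At Plasmodium falciparum pfut, this cassette more than doubles the starting amount. That may not carry over to Leishmania, so check your line.

Grow untagged parental and tagged cells, each with and without glucosamine, and measure growth and swimming in all four. Blot with an antibody to the flagellar protein itself, as the parent lacks HA. After correcting for loading, report induced tagged divided by untreated parent. If that is close to one, get a deeper knockdown before interpreting normal swimming.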